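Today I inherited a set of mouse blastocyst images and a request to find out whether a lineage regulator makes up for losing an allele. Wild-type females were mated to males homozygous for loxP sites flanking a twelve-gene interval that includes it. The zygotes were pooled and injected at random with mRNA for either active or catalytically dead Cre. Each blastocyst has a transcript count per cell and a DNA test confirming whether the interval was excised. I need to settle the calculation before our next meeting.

Twelve genes are missing and the readout is early embryonic expression, so I should ask who made the eggs. If the mothers had been heterozygous for this deletion, their oocytes might have differed from those of control mothers. That can elevate even a gene transcribed only by the embryo, and an incomplete recovery could read as a full one. I would then want both cross directions, with the paternal deletion supplying my answer.

Here the females were all wild type, and the deletion did not exist until after fertilization. Random assignment from one pool gave both groups the same maternal background. A reciprocal cross would have no bias of that kind to expose, so the standard calculation applies.

I will compare confirmed one-copy blastocysts with dead-Cre blastocysts at the same stage, using the same cell population in each. Their mean counts give R, with the one-copy group on top, and the recovered fraction is 2R − 1. For the interval I will bootstrap blastocysts, since cells within one embryo are not independent. That is the estimate I will bring to the meeting.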